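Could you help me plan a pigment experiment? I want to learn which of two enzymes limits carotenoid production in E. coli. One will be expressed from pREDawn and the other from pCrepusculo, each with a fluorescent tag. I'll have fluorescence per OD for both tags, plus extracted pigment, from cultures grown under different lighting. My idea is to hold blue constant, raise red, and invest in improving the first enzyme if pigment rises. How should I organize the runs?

The usual approach credits any gain under red light to the red-controlled enzyme, but fixed blue may not hold the second enzyme steady. In CmpX13 carrying pREDawn-YPet and pCrepusculo-DsRed, DsRed per OD is lower without red than with it. Whether that extends to your enzymes is unsettled, but if it does, you could spend months improving the wrong one.

I would put the first enzyme on inverter-free pREDusk and keep blue moderate. You will then raise that enzyme by dimming the red, with a ceiling roughly sevenfold lower.

Before interpreting pigment, measure both tags at every combination of several red and blue intensities, from darkness to your working maxima. Confirm that each tag follows only its own color. Then vary one enzyme at a time and see which increase gives more pigment.

If the lower ceiling is too restrictive, test your pREDawn strain on the same grid in triplicate. Keep it only if both tags pass, and otherwise base your choice of enzyme on the pREDusk strain.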